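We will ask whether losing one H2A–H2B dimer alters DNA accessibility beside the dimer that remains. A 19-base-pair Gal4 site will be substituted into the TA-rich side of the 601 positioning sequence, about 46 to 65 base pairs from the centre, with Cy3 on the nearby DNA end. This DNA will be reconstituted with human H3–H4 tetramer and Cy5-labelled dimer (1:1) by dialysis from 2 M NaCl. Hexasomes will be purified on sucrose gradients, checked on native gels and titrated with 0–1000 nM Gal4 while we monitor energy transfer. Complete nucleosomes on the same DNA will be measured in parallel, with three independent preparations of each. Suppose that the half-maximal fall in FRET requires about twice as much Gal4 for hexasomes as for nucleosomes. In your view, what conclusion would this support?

Gal4 binds this buried site when the DNA transiently unwraps, so with the same site and labels, the half-maximal concentration varies inversely with site exposure, provided that Gal4 is in excess over particles.

The main concern is that the substitution might weaken the 601 preference for retaining the dimer on the TA-rich side. However, the inner TA steps that largely set positioning and asymmetry remain intact. Moreover, reversed hexasomes would have unwrapped DNA at the Cy3 end and a distant Cy5, giving little FRET to lose. They would mainly shrink the amplitude without moving the midpoint, and their exposed sites would bind Gal4 more readily. A twofold weakening would instead require most responding particles to shift so that the site lay deeper, which is unlikely and should alter the starting FRET or gel mobility.

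The nucleosome's second Cy5 can also change absolute FRET, but normalising each titration to its own range largely removes that difference.

The result therefore supports the conclusion that losing one dimer makes DNA beside the remaining dimer about twofold less accessible to Gal4. This is consistent with wrapping that is more stable by roughly 0.4 kcal/mol on this sequence, although separating slower binding from faster release would require kinetic measurements.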